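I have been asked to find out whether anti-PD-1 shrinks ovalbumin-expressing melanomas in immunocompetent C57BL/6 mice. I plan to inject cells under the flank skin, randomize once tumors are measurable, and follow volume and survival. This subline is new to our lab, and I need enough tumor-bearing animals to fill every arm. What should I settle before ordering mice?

Ovalbumin could get my grafts rejected, so take comes first. If it is dependable, I will leave the mice undepleted.

Otherwise, I could give 200 µg of validated depleting anti-CD8 intraperitoneally, once, at inoculation. With one antigen-bearing pancreatic line, this gives tumors in every mouse, and CD8 cells are back in roughly three weeks. My melanoma needs its own pilot against isotype, following take and blood CD8 counts around day 3, then weekly. I will adopt depletion only if take improves and counts drop, then approach control values before dosing.

I must not mistake that rebound for normal immunity. In some models, a short immune blockade at implantation prevents later cures by radiation plus anti-CTLA4. Trafficking blockade does so despite fully restored blood counts. That failure hasn't been demonstrated three weeks after anti-CD8, and my drug is different, but I could end up discarding something that works.

If I deplete, I will also give anti-PD-1 to undepleted mice with similarly sized tumors, and stain ovalbumin-specific CD8 cells from both groups' tumors for the residency marker CD103. I will budget extra mice to fill that arm.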